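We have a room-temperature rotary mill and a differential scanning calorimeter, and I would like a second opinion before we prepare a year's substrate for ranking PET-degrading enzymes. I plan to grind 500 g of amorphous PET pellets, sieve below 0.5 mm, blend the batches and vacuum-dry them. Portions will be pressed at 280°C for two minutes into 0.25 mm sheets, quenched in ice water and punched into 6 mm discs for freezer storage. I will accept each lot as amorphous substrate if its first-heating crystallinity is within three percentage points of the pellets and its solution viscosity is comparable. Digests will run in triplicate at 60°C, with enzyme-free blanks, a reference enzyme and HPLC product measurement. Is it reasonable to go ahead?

Milling at room temperature will not keep the PET at room temperature. Friction can take particles past the glass transition, around 75°C, and heat and strain can induce some crystallinity, as can warm drying. That would matter if we digested the powder, but pressing at 280°C takes it above the melting range of roughly 250 to 260°C. A 0.25 mm sheet heats through in seconds, so two minutes should erase that history.

The quenched sheet will not be perfectly amorphous, and surviving nuclei could encourage crystals during cooling. With a half-thickness of 0.125 mm and thermal diffusivity near 0.1 square millimetres per second, however, its internal cooling time is a fraction of a second. PET needs tens of seconds to crystallise substantially even at its most favourable temperature. First-heating calorimetry, with cold crystallisation subtracted as usual, would catch a poor quench, and a few percentage points should barely affect enzyme rankings on shared discs.

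Nor will the dried powder be entirely free of water. Small amounts matter in the melt, because each water molecule can cut a long chain. Still, vacuum drying and the short pressing time limit the damage, and solution viscosity measures precisely the loss of chain length that would result. Any soluble fragments released without enzyme will appear in the blanks.

Finally, the glass can keep relaxing after we accept it. In the freezer it sits some 90 degrees or more below its transition, so ageing will be very slow and crystallisation negligible over a year. At 60°C in water the chains are more mobile, and some ageing during digestion is likely. Every enzyme faces the same starting material and conditions, though, and the reference enzyme will reveal drift between runs or lots.

Yes, it is reasonable to go ahead as planned. We can be fairly confident of a consistent substrate, since melting removes the structural effects of grinding and the acceptance tests cover the changes that could persist into the discs.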